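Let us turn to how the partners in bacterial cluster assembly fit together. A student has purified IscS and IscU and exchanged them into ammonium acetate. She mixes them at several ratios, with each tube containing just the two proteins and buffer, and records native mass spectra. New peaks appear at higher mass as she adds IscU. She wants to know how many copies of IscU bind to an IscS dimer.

The usual approach is to spray from ammonium acetate, and its flaw is that acetate inhibits IscS-driven cluster assembly. If our student were timing that reaction in the syringe, she would need ammonium formate, along with an optical comparison against Tris/NaCl to see how much inhibition remained.

But look at what is in her tubes. She has supplied neither cysteine nor iron. Nothing is turning over, and her question concerns the mass of a complex. Ammonium acetate is a sound choice, and she should carry on with it.

She first measures each protein alone, remembering that IscS carries pyridoxal phosphate. Next she assigns charge states to the new peaks and calculates their masses. She subtracts the mass of the IscS dimer and divides the remainder by the mass of one IscU. That gives the number of copies bound.

She also makes the ordinary checks, keeping the source gentle so that complexes survive and diluting the sample to reveal chance associations formed in droplets. Then she can report the stoichiometry from the spectra she has.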